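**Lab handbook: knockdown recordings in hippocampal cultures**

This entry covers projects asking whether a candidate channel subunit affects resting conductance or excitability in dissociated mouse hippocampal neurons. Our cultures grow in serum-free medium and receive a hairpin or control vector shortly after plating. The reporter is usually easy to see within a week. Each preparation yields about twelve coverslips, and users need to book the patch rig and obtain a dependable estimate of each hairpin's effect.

1. **Choose the recording age from a pilot.** Fluorescence shows transduction but says nothing about electrical maturity. Patch control and knockdown cells around days 10, 14 and 18 from plating, and later if needed. Mouse cerebellar granule neurons settle at about two weeks and are recorded on days 14–18, but that evidence is qualitative and hippocampal timing may differ.
2. **Require stable controls.** Look for repetitive firing without sodium channel blockers, and for resting potential and input resistance that have stopped trending. Before then, an effect may be only partly developed, and neither same-day controls nor capacitance normalisation can restore it.
3. **Fix the window, then book backwards.** Arrange feeds and spare coverslips so that healthy cells last. Add preparations if numbers are low, because starting sooner risks diluting the effect.
4. **Interleave conditions.** This spreads daily variation evenly. Measure G = ΔI/ΔV with small steps near rest, and log capacitance, resting potential and threshold current.
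5. **Rescue with a hairpin-resistant construct.** Recovery of the resting properties argues against off-target action.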